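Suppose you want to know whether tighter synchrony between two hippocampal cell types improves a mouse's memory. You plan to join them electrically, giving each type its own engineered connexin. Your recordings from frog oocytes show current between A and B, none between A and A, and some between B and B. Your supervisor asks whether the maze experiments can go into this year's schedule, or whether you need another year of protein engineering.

That schedule depends on whether B couples with itself in a mammal, and the oocytes cannot settle it. A variant can self-couple there and show nothing detectable in mammalian cells or animals. We have just one example and no explanation, so you have to check B yourself.

Plate green-tagged and far-red-tagged HEK293FT populations together, covering all three pairings and each variant against Cx36 and Cx43. Docking transfers label, so count the percentage of transfected single cells carrying both colours and compare it with incompatible controls. Make sure the proteins reach the membrane. Then measure junctional current in cells lacking Cx43 and Cx45.

Now you can decide. If unwanted coupling persists, go back to engineering. If only A with B couples, and your error bars exclude meaningful leakage, schedule the mazes.

Include untreated mice and mice with each variant alone on both sides. Only the intended pair should have an effect. Behaviour can miss weak coupling, though, so record from neighbouring B neurons if that could explain your synchrony.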